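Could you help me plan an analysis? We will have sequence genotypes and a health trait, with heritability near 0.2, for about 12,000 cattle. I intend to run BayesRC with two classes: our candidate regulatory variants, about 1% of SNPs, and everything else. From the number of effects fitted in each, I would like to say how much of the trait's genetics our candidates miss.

You will need a benchmark for the outside count. In simulated cattle traits with heritability like yours, BayesRC can put two thirds or more of its effects outside a class holding every causal variant. Nearly all are tiny, and read literally they suggest missed signal that does not exist.

1. Fit the real trait, tabulate mean counts by class and mixture component, and compare non-zero rates per SNP. This can identify the enriched class while understating its lead.
2. Make the benchmark, which matters most. Simulate several traits on your own genotypes, with every causal variant among your candidates. Match your heritability and sample size, and cover plausible numbers and sizes of effects.
3. Refit with identical settings and compare outside counts.
4. Repeat with growing fractions of causal variants outside.

Report all the scenarios that reproduce your counts. If the candidates-only traits give far fewer outside effects than the real trait, pursue the excess as possible missed signal. If they give about as many, write that the counts establish neither missed signal nor complete capture.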